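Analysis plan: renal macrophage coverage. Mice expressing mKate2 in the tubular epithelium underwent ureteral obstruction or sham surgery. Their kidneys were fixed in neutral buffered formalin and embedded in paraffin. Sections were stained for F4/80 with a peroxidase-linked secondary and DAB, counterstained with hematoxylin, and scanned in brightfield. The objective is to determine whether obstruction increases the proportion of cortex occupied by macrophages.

Threshold the DAB signal in the standard way, with no adjustment for the reporter.

The genotype would matter in a fluorescence assay. Native mKate2 can persist through paraffin processing and appear through Texas Red filters, adding expressing cells to the area attributed to Alexa Fluor 594. These scans, however, record absorption of transmitted light by a brown deposit. Any remaining fluorescence makes no meaningful contribution, so the existing slides are suitable.

1. With group labels hidden, outline the cortex and exclude folds, tears and large vessels.
2. Separate DAB from hematoxylin by color deconvolution.
3. Select one DAB threshold using known positive tissue and a section with the primary antibody omitted, and apply it to the whole staining batch.
4. Inspect the masks to confirm that they follow stained cells.
5. Calculate coverage as 100 × DAB-positive area / cortical tissue area.
6. Average the sections from each mouse, and report the difference between groups with its confidence interval, treating the animal as the experimental unit.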